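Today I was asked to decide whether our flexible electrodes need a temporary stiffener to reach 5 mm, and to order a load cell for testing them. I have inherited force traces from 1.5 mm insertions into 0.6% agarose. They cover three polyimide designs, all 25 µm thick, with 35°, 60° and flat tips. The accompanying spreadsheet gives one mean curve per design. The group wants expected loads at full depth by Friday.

I could extend those mean curves to 5 mm, but both decisions depend on what generates the force. Over short distances, a straight crack advances at nearly constant load, while conical cracks with compressed gel ahead can make the slope tens of times steeper or more. Friction can also lift a sharp probe's force severalfold at depth. Cones would call for a sharper tip and friction for a lubricant, possibly sparing us the stiffener.

First, I will estimate modes from angle and initial contact length, which is the thickness for pointed shanks and the larger cross-sectional dimension for flat ends. I expect straight cracks at 35°, cones from the flat end, and either at 60°. That middle design's mean may hide its worst loads.

Second, I need pilots to the full 5 mm in our gel, including the flat tip. Other groups get inconsistent results even with sharp probes, and my predictions are extrapolations at this depth. The largest pilot force, with generous margin, will set the load cell range.

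Third, I will fit each trial's slope before puncture, Ki, and after it, Ke, and compute φ = Ke/Ki. Below about 0.3 suggests a straight crack in short insertions. Anything higher could be cones or friction.

Fourth comes the deciding evidence. I will film with DiI at 2 mg/mL in ethanol, remembering that it takes seconds to stain cracks. I will watch for mode switches and classify trials before averaging. I must measure real tip depth too, since cones leave it well short of stage travel.

Fifth, I will look for substantial withdrawal force and compare bare with lubricated probes. Both get filmed, because lubricant might alter the crack.

Then I can compare each design's highest load with its buckling load. The stiffener advice will remain provisional, since these modes are unconfirmed in living brain and matching stiffness does not match fracture.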